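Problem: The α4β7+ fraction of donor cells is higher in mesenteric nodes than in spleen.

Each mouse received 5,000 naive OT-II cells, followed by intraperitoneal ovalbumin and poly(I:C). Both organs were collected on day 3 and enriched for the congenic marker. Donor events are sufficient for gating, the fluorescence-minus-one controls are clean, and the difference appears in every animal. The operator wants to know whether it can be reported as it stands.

Go ahead with the usual paired analysis: subtract the splenic percentage from the mesenteric percentage in each mouse, and report the mean difference with its confidence interval.

Early α4β7 values need caution after transfers of 50,000–200,000 OT-II cells, which inflate the positive fraction in mesenteric nodes on day 3, although the excess is gone by day 5. These animals received 5,000 cells, the low dose against which that inflation is judged. No extra titration or correction is needed. Read the result as the expected enrichment of gut-homing cells in gut-draining nodes.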